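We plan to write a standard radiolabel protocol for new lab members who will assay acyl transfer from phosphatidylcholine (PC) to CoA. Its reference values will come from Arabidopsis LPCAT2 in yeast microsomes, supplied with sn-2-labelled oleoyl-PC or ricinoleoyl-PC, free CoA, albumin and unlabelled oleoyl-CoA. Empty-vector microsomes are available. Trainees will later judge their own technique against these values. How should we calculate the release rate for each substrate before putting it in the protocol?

**Endpoint.** For each acyl group, release will be labelled acyl-CoA plus labelled free acid, minus the same sum for empty-vector microsomes. Rates will be expressed per minute and per milligram of protein.

**Rationale.** In this system, oleate is recovered mainly as acyl-CoA. Nearly all released ricinoleate appears as free acid despite the oleoyl-CoA trap, and it enters the chloroform. Reference values based on acyl-CoA alone would teach trainees that the preferred acyl group is barely used.

Why does it appear as free acid? Yeast thioesterases probably cleave newly formed ricinoleoyl-CoA, although some direct release by a phospholipase is possible. The endpoint does not depend on the answer, because the sum captures either route.

**Measurements.** Reactions will be extracted with acetic acid and chloroform/methanol. Free acids in the chloroform will be separated by thin-layer chromatography and counted. The aqueous phase and protein will be washed with chloroform, saponified, acidified and extracted, and their fatty acids separated and counted.

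**Reporting.** The protocol's worksheet will require both fractions for every tube, and their background-corrected sum will set the reference values.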